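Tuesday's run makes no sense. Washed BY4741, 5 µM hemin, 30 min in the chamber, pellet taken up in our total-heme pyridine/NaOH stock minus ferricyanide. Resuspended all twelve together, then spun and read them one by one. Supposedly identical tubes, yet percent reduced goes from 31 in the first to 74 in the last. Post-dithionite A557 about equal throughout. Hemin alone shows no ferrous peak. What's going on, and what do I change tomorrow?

Most likely your stock is too strong in pyridine for intact cells, and the heme kept being reduced while the tubes waited. Total-heme reagent is usually 40% pyridine, which makes the ferrous signal climb, probably by lysing cells and releasing reductants. At 10 to 20% the signal is fairly stable, even with NaOH. Tube twelve simply had the longest exposure. The constant post-dithionite A557 argues against uneven recovery, and air leaking in would push later readings down. Your hemin blank stays oxidized because it has no cell material. Even the 31% may be inflated, so I wouldn't use Tuesday's numbers.

Check your stock's recipe and test it against 10% pyridine first thing tomorrow. For each, take a pellet incubated without hemin, add reagent and about as much hemin as your pellets normally carry, then spin, seal and scan every two minutes for as long as Tuesday's series took. Leave a duplicate unspun until the end, as Tuesday's last tube was. A growing 557 nm peak confirms reduction in the reagent, and a higher duplicate means contact with the debris adds to it. If none develops a peak, check whether the later samples spent longer as live cells with hemin.

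For the real run, stagger the hemin additions so every tube gets exactly 30 minutes. Wash each pellet once in anoxic, glucose-free buffer, since glucose is a reductant in alkali. Only when you can read that tube, resuspend it in 600 µL of anoxic 10% pyridine, 0.2 M NaOH for 1 to 2 minutes. Spin for one minute, then mix 500 µL supernatant with 125 µL PBS and 375 µL of 40% pyridine, 0.2 M NaOH, giving 20% once the cells are gone. Transfer straight to a sealed cuvette, and scan at a fixed time, say five minutes after resuspension. Run the spiked pellet blank on the same clock and subtract it as a rough correction. For a few samples, take three timed scans before dithionite. They should agree, but if they rise, extrapolate back to reagent addition to estimate the remaining error.

If the blank is still a large share of the signal, use fewer cells or try a few millimolar N-ethylmaleimide in the wash to block thiols. Failing that, avoid extraction by trapping ferrous heme with CO during the incubation and following its Soret band, with suitable gas precautions.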